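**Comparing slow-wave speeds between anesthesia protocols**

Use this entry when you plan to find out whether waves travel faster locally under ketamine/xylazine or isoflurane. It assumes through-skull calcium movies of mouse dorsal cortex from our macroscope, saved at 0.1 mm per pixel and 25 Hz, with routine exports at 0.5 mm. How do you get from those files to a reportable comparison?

1. **Analyze at 0.1, 0.2, 0.3, 0.4 and 0.5 mm, downsampling from the raw files.** Spacing alone can change which protocol is faster, even on a common grid. Support for this is limited, but checking needs no new animals.
2. **Detect waves separately at each size, with clustering scaled accordingly.** Coarsening can lose waves. Detrend, filter at 0.1–5 Hz, z-score and cluster upward Hilbert-phase crossings of −π/2.
3. **Compute speed as 1/|∇T|, where T is arrival time.** Inspect extremes, because near-simultaneous arrivals inflate it enormously.
4. **Plot speed, planarity, wave count and interwave interval by spacing and protocol.** Coarse waves can look more planar, so the export alone can falsely reassure.
5. **Repeat with local minima.** Detector choice can shift the protocols by different amounts.
6. **If the gap moves, test simulated plane waves of known speed at 25 Hz with each protocol's noise.** The finest estimate may also be wrong. Reproduced drift suggests timing noise, so start by trying a spacing that recovers the set speed. Otherwise, favor real fine structure.
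7. **State the spacings with the result.** If the order changes among them, report it as scale-dependent.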